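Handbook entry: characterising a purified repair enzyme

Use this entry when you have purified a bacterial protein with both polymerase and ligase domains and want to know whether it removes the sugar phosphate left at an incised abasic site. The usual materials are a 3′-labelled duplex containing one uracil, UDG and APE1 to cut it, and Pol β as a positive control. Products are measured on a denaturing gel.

1. Run the UDG/APE1 substrate in about 0.6 mM MnCl₂, without excess EDTA, comparing no nucleotide, 10 µM templated dNTP and 10 µM templated NTP. Incision leaves a one-nucleotide gap, and *Bacillus subtilis* LigD detectably releases 5′-deoxyribose phosphate (dRP) only after it is filled. Although lyase chemistry needs no metal, filling does.
2. Also test a pre-filled nick without nucleotides, with and without manganese, to separate release from synthesis. Pair every template base with two adjacent strands, giving the labelled downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone creates the dangling dRP.
3. Incubate 60 nM enzyme with 0.5–1 nM radiolabelled DNA for 30 minutes at 30°C. Because dRP is labile, add fresh NaBH₄ to 100 mM on ice before 20% urea-PAGE.
4. Divide the summed 5′-phosphate, adenylated and ligated products by that sum plus remaining dRP, since ligase can purify already adenylated. Correct against no-enzyme lanes.
5. Judge each new enzyme on both substrates, because the filling requirement is known from only one. Pol β needs no filling and cannot expose this false negative.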